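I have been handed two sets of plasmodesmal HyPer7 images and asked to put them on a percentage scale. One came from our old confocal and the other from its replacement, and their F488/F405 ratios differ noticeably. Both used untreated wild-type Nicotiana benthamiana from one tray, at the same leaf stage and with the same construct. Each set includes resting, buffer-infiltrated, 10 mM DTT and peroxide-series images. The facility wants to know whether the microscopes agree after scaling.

Most people would start by scaling each set between its own DTT minimum and peroxide maximum. I want to think through whether anything prevents that here.

I would hesitate if the groups differed in redox balance, as salicylic-acid-depleted or peroxidase-overexpressing plants can. In such tissue DTT can oxidise HyPer7, probably by provoking peroxide production. One group then gets an inflated zero and appears less oxidised than it is. I would need a verified floor from targeted ascorbate peroxidase alone, or a scale explicitly referenced to wild type.

These leaves are all untreated wild type from one tray, however, and DTT is a suitable minimum for wild-type plasmodesmata. Only the microscope changes. Different lasers and detectors give different raw ratios, which is exactly what separate endpoints should correct. I will go ahead as usual.

First, I will subtract background in both channels, exclude saturated pixels and calculate F488/F405 at plasmodesmata, averaging within each plant. I will confirm that settings stayed fixed within each set.

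Second, I will take each microscope's Rmin from its DTT images at about three minutes. The buffer images let me confirm the expected fall at no extra cost.

Third, I will take its Rmax from 10 mM peroxide at the same delay, checking that the dose series has levelled off. I will avoid late frames because the response can fade.

Fourth, I will calculate 100 × (R − Rmin)/(Rmax − Rmin) with each instrument's own endpoints and check that the resting means lie between them.

Finally, I will compare the scaled values against the variation among plants. I will describe them as an operational index, since they give neither peroxide concentration nor a true oxidised fraction. Any remaining gap would send me to look at how each instrument weights the 405 nm signal. No additional constructs or plants are needed.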